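A bacterial geneticist would naturally assume that weaker binding means paler colonies in a colour test for protein interaction. Yet weakened membrane proteins can give full colour, possibly because their anchors keep them crowded together. Defects emerge when the anchors go.

Yeast growth can be similarly forgiving. A strain that splices a reporter RNA poorly may still grow, because little product is needed, until a harder-to-splice reporter separates it from normal. Both tests stop counting at "enough".

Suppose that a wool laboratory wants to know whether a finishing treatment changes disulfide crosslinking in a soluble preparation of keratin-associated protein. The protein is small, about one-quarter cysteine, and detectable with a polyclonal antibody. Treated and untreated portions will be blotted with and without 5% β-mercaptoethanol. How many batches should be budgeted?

This measurement may also stop at enough: as a little binding gives colour, one disulfide probably keeps a subunit in an oligomer. Any number of batches could then wrongly agree that the treatment does nothing. For wool this is only a suspicion, which a pilot should settle.

Very cysteine-rich proteins can look uniformly oligomeric until partly reduced, and a standard "complete" dose may do only part of the job. Block free thiols with N-ethylmaleimide, and try paired portions at 0, 1, 4, 10 and 30% β-mercaptoethanol, equally concentrated and equally heated. Fix a dose at which untreated protein shows monomer and oligomer, then calculate the number of batches from the variation there.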